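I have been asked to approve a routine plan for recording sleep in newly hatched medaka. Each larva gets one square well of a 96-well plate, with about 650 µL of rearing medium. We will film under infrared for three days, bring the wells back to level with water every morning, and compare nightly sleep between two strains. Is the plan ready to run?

Bringing the wells back to level means that they will spend each day drying down. Wherever a little salt solution evaporates between refills, its concentration climbs gradually and then drops at once. Restoring the volume leaves that cycle in place.

Zebrafish larvae kept this way reportedly behave less robustly than sealed ones, and changing salinity is the likely, though unproven, reason. My medaka would meet the same cycle, but they tolerate salt well, so I can only suspect an effect. If they do slow down, the software will count stillness as sleep, and a strain that dislikes the handling could look like a strain that sleeps more.

I want a pilot first. For zebrafish from days 4 to 7, the answer is to seal the plate, which they tolerate despite the obvious concern about oxygen. I cannot assume that medaka will. I will split siblings between a refilled plate and one filled to the rim, dried on top, and covered with optical qPCR film for all three days. I will set thresholds with the film on, and exclude wells with bubbles, which interfere with tracking. If the sealed fish stay healthy and keep a daily rhythm at least as strong as their siblings', I will seal both strains and load extra larvae to cover the excluded wells.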